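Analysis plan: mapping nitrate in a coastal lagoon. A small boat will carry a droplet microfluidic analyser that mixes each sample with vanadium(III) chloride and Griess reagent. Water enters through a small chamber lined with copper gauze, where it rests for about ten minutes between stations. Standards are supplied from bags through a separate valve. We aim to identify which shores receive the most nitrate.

Normally the bagged standards would validate the map, but they never touch the gauze. Ten minutes there can release enough copper to exceed the roughly 2 µM at which interference starts. Vanadium converts it to Cu(I), which impairs nitrate reduction and apparently destroys the diazonium intermediate, so readings could fall by about a third.

We will therefore install a plastic chamber with a regularly replaced polymer filter. Fresh lagoon water spanning our salinities will stand ten minutes in each chamber, in replicate. We will calculate bias as 100 × (gauze/plastic − 1) and compare it with the scatter.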